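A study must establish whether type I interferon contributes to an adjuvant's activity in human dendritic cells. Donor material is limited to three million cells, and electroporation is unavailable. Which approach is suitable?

Block the type I interferon receptor with a neutralising antibody. This covers all IFN-α subtypes and IFN-β, needs few cells, and avoids transfection, which can itself induce interferon.

Use anti-IFNAR2 (clone MMHAR-2) or anti-IFNAR1 (anifrolumab) at about 5 to 10 µg/mL. Add it 30 to 60 minutes before the adjuvant and leave it in. Include a matched, low-endotoxin isotype control, since dendritic cells carry Fc receptors.

Seed 50,000 cells in 200 µL per well of a 96-well plate. Cross three stimuli (medium, adjuvant and IFN-β at 100 to 1,000 U/mL) with three treatments (no antibody, isotype and blocker). Triplicates take 1.35 million cells, leaving enough for an early RNA harvest. Choose a submaximal adjuvant dose, because strong interferon production can overwhelm the block, and aim for five or six donors, analysed as paired comparisons.

At 4 to 6 hours, measure IFNB1 and MX1 or IFIT1 transcripts. At 20 to 24 hours, collect supernatants for cytokines and stain the same cells for CD86, CD83, HLA-DR and viability. A reduced adjuvant response with blockade, relative to isotype, shows that interferon contributes. A negative result is convincing only if the antibody largely abolishes MX1 induction by both IFN-β and the adjuvant. IFIT1 and CXCL10 can be induced directly through IRF3, so they may persist despite good blockade.

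For independent confirmation, or if the isotype activates the cells, use the soluble decoy receptor B18R at about 0.1 to 1 µg/mL. Separate neutralising antibodies against IFN-α and IFN-β are better if you need to know which is responsible. Ruxolitinib at about 1 µM is a cheap supporting test, but it also blocks other cytokines, including GM-CSF.

If activity means T cell priming, wash the dendritic cells before coculture to limit antibody carryover onto T cells. Titrate the blocker on spare PBMCs first, using IFN-β-induced phospho-STAT1, so that optimisation costs no dendritic cells.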